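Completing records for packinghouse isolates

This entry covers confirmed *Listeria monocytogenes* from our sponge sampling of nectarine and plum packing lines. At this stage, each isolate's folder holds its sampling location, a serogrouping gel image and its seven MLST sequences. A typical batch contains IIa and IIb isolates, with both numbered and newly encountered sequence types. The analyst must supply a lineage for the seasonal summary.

Serogroup bands arise when primers amplify marker genes, and different lineages can share those genes. ORF2819 gives the IIb pattern in lineage I and in some strains of lineage III, which can be common on packing premises.

1. Use the recorded lineage for established STs, because their ancestry is already known.
2. Mark novel STs as unconfirmed. Neither novelty nor a repeatable band proves a lineage.
3. Look for a six-allele match to a member of an established clonal complex, because such close relatives normally share a lineage.
4. Place the remaining isolates on a neighbor-joining tree with references from all four lineages, since the gel cannot exclude III or IV. Use aligned, concatenated MLST sequences or, preferably, core-genome allele differences.
5. Accept only clear clustering. Obtain a genome when support is low or loci conflict, because seven genes may be insufficient.
6. Let the tree settle disagreements, and log the bands separately without a serotype. IIb usually indicates lineage I, but exceptions are poorly quantified, and this log will reveal ours.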